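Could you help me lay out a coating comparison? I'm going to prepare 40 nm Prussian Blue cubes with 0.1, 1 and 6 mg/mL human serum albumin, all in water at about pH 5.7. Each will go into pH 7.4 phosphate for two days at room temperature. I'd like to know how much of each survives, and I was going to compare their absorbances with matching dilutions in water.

Give each preparation its own starting value in phosphate. Mix one, read it at 690 nm straight away, and only then mix the next. Maintain pH 7.4 and calculate survival as 100 × current reading / that preparation's starting reading.

At all three albumin levels, the buffer will push the peak to a shorter wavelength and lower it by around a fifth within seconds. This comes from reversible acid-base chemistry, so your water dilutions would make even the most protective coating look damaged. Compare the coatings on their decline from the fresh phosphate readings.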